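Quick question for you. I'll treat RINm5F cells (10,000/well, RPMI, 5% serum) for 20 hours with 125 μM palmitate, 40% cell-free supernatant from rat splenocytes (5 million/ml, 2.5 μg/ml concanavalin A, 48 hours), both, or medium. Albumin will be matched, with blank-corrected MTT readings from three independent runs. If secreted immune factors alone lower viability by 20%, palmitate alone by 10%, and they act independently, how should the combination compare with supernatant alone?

Let's put the surviving fractions on the board. Supernatant leaves 0.80 of the control and palmitate leaves 0.90. Independence means palmitate removes the same proportion of whatever the supernatant leaves, so we multiply them and get 0.72.

Before accepting that, we should consider that concanavalin A supernatants were traditionally made to feed lymphocytes, and we are putting ours on insulinoma cells. Removing the splenocytes leaves soluble lectin behind, and it can bind RINm5F surface glycoproteins. Could it be causing the loss? At most we carry over 40% of 2.5 μg/ml, or 1 μg/ml, and some of that will have left with the splenocytes or be bound to serum glycoproteins. Direct toxicity in non-lymphoid lines generally takes roughly ten times that or more, so it is unlikely to explain a 20% loss in 20 hours. Medium incubated with concanavalin A but no splenocytes would document this if we need to.

We also rely on MTT tracking viable cells, whereas in beta cells it responds to nutrient supply and mitochondrial activity too. Could partly spent medium lower it? We still have 60% fresh RPMI and only 10,000 cells per well for 20 hours, so meaningful starvation is unlikely. Cytokines may depress metabolism as well as kill, which means we label the result as MTT viability, but independent effects on that signal still multiply.

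So we expect the combination to read about 72% of the medium control, against 80% for supernatant alone. That is 8 percentage points lower, or a 10% relative reduction, for a total loss of 28%. This modest extra drop is just what independence predicts, and we would need a result convincingly below 72% to argue that palmitate sensitises the cells to the immune factors.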